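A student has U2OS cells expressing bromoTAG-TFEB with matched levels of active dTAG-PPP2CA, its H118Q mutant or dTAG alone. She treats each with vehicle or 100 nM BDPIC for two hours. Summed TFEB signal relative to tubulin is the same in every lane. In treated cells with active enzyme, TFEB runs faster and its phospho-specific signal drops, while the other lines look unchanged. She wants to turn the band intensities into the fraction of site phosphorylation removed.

Begin with what produces each band. Let L be the amount of lysate loaded, A the amount of TFEB per unit of lysate, and f the fraction phosphorylated at the site. Assume detection is linear and background has been subtracted.

1. The phospho-antibody sees only modified molecules, so its signal is P = aLAf, where a is a detection constant.

2. The total antibody sees every form. Summed over the whole smear, its signal is T = bLA.

3. Tubulin reports loading, so its signal is C = cL.

4. Dividing gives P/C = (a/c)Af. A fall in this quantity could come from either A or f.

5. The two separate because T/C = (b/c)A measures abundance, while P/T = (a/b)f measures phosphorylation.

6. Comparing treated and vehicle lanes on the same blot cancels the constants. Thus R = (P/T) treated ÷ (P/T) vehicle, and the fraction of starting phosphorylation removed is 1 − R.

The ambiguity in step 4 causes trouble when a compound lowers A. Chloroalkane bridges between HaloTag and dTAG can do this, making TFEB-Halo fainter with increasing dose without moving it. Phospho-signal then overstates dephosphorylation, which is why a tag and ligand system needs validating for each target.

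Here the bridge is non-covalent BDPIC, with no Halo fusion involved, and T/C is constant. By step 5, A has not changed, so there is no depletion to account for. The ordinary reading is right: the weaker phospho-band and faster migration show dephosphorylation, and her existing lanes show that it requires both compound and active enzyme.

She should keep her constructs, calculate 1 − R for each biological replicate, and report the mean and spread. Normalising to tubulin will give the same answer within noise. The result is relative to vehicle, because these blots do not give absolute site occupancy.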